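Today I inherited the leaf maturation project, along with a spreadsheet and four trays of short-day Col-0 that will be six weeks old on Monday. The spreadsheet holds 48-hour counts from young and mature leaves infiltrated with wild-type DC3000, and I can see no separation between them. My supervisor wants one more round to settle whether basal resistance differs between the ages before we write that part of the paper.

Repeating the same assay would settle very little. DC3000 makes coronatine, which stimulates jasmonate signaling and turns down salicylic acid responses even after the syringe has carried the bacteria past the stomata. If mature leaves owe their advantage to those responses, I could get equal counts forever. That mechanism is unproven, but it is the probable reason a coronatine-deficient mutant can favor young leaves when the wild type shows no preference.

So my priority is to request an existing cor− strain and its parent. I will infiltrate them side by side and base the resistance comparison on the mutant.

Next comes staging. Each plant must supply both ages, all beyond leaf ten. I need full-sized leaves with no senescence, and young leaves with division continuing over more than half their area. I will calibrate that with a cyclin B1 reporter, since leaves that are only expanding would blur the contrast.

Other groups have had mixed outcomes, so these trays will be a pilot to see whether the effect appears here and how much replication it needs. Then I will do three independent experiments on five- to seven-week-old plants.

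Both suspensions go in at OD600 0.0002 in 10 mM MgCl₂, with day-zero plating to confirm equal delivery. At 48 hours, I plan on eight samples for every age and strain combination, each made of four discs from separate leaves.

For each strain I want D, the young mean minus the mature mean in log₁₀ CFU/cm², with its confidence interval. I also need the age × strain test. Positive D in cor− and roughly zero in the parent would mean that the wild type overcomes real mature-leaf resistance.

As a separate check, I will spray water or 50 µM benzothiadiazole and measure PR1 at 24 hours, expecting stronger induction in mature leaves. I will avoid attributing everything to NPR1, because the age effect can survive its loss. For now, the draft will say only that wild-type growth was equal.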